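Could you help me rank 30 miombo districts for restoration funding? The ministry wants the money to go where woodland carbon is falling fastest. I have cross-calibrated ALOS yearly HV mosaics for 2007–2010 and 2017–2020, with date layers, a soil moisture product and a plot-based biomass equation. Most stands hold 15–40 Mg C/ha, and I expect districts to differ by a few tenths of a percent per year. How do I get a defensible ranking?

A yearly mosaic is a patchwork of paths acquired on different days, so an unusual acquisition shifts a whole strip in every comparison that uses it. Your ranking could end up reflecting which strip each district occupies. Soil moisture may explain little of this, probably partly because the provider has rebalanced the strips.

Start by making 16 one-hectare maps of annual percentage change in linear power, one per early–late pairing. Separate the path combinations by their acquisition intervals in days.

Next, slide a window 240 km across track and 90 km along it, in one-third steps. Describe each combination by its lower quartile, upper quartile, and share of pixels above 10 Mg C/ha that exceed the median change of all pairings. Flag it if any measure lies beyond that window's 10th–90th percentiles. Discard a pairing wherever most windows flag it.

Composite backscatter and dates using each year's count of retained pairings as its weight. Only then calculate annual carbon change by district, propagating compositing and calibration errors. Repeat with other windows and cutoffs, and treat districts that swap places as unresolved.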